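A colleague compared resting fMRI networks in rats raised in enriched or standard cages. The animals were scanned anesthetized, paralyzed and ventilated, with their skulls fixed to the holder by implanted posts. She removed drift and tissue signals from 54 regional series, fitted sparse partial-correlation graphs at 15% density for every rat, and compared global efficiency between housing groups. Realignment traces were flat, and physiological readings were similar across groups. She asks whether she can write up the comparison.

She can go ahead. The concern with graphs like these arises when subjects differ in how much their heads move. Graphical lasso metrics then tend to follow movement at densities of about 5–25%, with little dependence in denser graphs. In that situation, regressing the global signal from each region before fitting reduces the problem, while supplying it as an additional node does not.

Her rats were paralyzed and fixed by the skull, and their flat realignment traces agree with that. There are no meaningful differences in head movement to masquerade as a housing effect. A density of 15% is therefore no reason to rebuild the networks. Adding global regression to correct motion would have nothing to correct, and could distort the group difference she wants to measure.

She should keep her matched-density graphs and fit efficiency ~ housing as planned, accounting for shared cages in the ordinary way. The write-up should give the difference with its confidence interval, describe the preparation, and state that the conclusion concerns anesthetized animals at the chosen density.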